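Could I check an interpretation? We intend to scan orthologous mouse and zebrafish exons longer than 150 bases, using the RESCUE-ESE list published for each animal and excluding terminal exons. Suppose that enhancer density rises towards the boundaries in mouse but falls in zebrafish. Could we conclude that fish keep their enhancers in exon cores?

Not yet, because you would have used two separately predicted definitions of one thing. A flaw in either definition can pass for a property of the animal.

The zebrafish definition would probably produce your result unaided. Its hexamers are mostly C-rich and A-poor, and favour amino acids that fish avoid near boundaries. Measured without motifs, fish and mammalian boundaries look much alike.

Test both lists before scanning. Set their base composition beside that of coding sequence and verified enhancers. Next, rank-correlate each amino acid's representation in the list with its frequency slope over codons 2 to 34 from the boundary. Expect about −0.5 for mouse, the proper direction, and about +0.6 for zebrafish. Put the human list and the shared motifs through that test too, scan both species with whichever pass, and distrust any reversal that depends on the list.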